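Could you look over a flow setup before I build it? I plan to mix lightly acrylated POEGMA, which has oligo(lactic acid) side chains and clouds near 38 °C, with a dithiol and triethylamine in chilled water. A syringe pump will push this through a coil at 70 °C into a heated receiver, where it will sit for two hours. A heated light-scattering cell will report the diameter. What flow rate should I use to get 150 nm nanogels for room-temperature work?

Change the feed before tuning the flow. In batch preparations, this aqueous mixture forms particles of about 150 nm on sudden heating, but they dissolve at 25 °C even after two hours hot. Your heated cell would miss that failure. Delivering the reagents from tetrahydrofuran (THF) gives similarly sized particles that survive cooling.

Transfer to flow is unproven, so begin by bypassing the coil and dripping straight into the receiver.

Make the feed from 0.5 mg of polymer, 97 µL of 0.97 g/L 2,2′-(ethylenedioxy)diethanethiol in THF and catalytic triethylamine, all in 1 mL of THF. Drip it into 3 mL of vigorously stirred, salt-free water at 70 °C, with the receiver vented in a fume hood. Maintain that temperature for two hours, allowing the THF to escape during the first.

Then record size and scattering intensity at 70 °C, at 25 °C and hot again. Move on to automation once your particles swell and shrink back while a dithiol-free batch dissolves.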